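A well that turns brown in a Legiolert tray gets counted as *Legionella pneumophila*. I've been reading that other bacteria give the same change, so a tap colonized by one of them can look like a stubborn hot spot. It takes species-specific PCR on the wells to tell.

Then there's Defa4-Cre, supposedly confined to Paneth cells in the gut. Use it to delete Atoh1, and older mice lack secretory cells broadly in the small intestine, perhaps because a few stem cells recombine and pass the deletion on. Both tools are less exclusive than their usual descriptions suggest.

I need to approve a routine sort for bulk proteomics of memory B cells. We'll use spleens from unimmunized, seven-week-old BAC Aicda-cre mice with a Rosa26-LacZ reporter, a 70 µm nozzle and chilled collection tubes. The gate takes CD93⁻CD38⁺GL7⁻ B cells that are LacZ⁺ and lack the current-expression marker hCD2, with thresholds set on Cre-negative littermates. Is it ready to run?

Only LacZ separates memory from naive cells in this scheme, so any other route to a positive signal leads straight into my tube. LacZ is my brown well, and naive cells labeled during development are my other bacteria. As proposed for the gut, an early recombination is handed down. Gating out CD93 removes the transitional cells but keeps their mature descendants, which can form most of the sample. I could be describing a largely naive proteome.

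So it isn't ready. This background isn't seen consistently across labs, and Cre-negative mice can't reveal ours. I'll run a pilot, dividing T2 transitional labeling by mature non-germinal-center labeling in each mouse. A value near one would mean that LacZ hardly enriches for memory. In place of the confirmatory PCR, I'll demand class switching: IgM⁻IgD⁻, with IgG or IgA staining. That costs me the unswitched memory cells, and I'll make up the protein by pooling spleens.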